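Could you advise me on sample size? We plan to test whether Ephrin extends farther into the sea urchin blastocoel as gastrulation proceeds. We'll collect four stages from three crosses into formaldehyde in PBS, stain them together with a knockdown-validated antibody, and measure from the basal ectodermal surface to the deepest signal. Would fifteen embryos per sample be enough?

Most people would query antibody specificity, but your knockdown validation covers that. My concern is that every distance comes from one kind of preserved specimen. When processing removes a structure, more specimens just measure the remnant more precisely. In resin-embedded muscle, for example, collagen's X-ray peaks can disappear for unknown reasons while other peaks look usable.

Your remnant would be the cell bodies. Distances would cluster near zero at every stage, and you could mistake that for evidence that reach never changes.

Formaldehyde in PBS, like seawater formaldehyde or methanol, stains the correct ectoderm but loses the basal cytonemes, projections of up to 15 µm that bear most Ephrin signal. Preserve them by fixing for 20 minutes in PEM. Start from 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, using at least 20 volumes on well-drained embryos. Verify the projections with phalloidin, then calculate your sample size from the variation in a PEM-fixed pilot.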